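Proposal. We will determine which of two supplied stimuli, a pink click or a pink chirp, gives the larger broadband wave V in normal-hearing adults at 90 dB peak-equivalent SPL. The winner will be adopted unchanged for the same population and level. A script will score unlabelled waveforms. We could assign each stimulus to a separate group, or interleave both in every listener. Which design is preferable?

Review. Biased peak picking is the usual objection, but blind automatic scoring removes it.

The comparison retimes inputs that share a target, which can reduce that target's response while aligning it with others. Loud chirps shrink basal contributions, probably by splitting on- and off-frequency drive. Pink spectra enlarge this loss without extra percentage gain at the apex, leaving less wave-V benefit than white.

That would mislead anyone predicting amplitude from alignment alone, or carrying a benefit across spectra. You, however, will measure the very stimuli from which you must choose. Any basal loss is already included in the amplitude that decides the winner.

Take the second design, since pairing removes stable differences between listeners. Give both stimuli equal numbers of sweeps, make ordinary broadband recordings, and choose on the mean within-listener difference.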